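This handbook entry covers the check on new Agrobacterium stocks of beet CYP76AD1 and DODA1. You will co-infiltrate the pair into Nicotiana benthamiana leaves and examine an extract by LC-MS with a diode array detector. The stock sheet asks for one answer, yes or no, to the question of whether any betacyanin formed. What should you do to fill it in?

Mass and absorbance are enough for this check. They fall short when the compound must be named, since this gene pair gives mainly gomphrenin I in these leaves, and it shares both readings with betanin. Both are betacyanins, however, so either earns a yes and you need no isomer standards.

1. Infiltrate the pair with cultures diluted to OD600 0.2, and treat a separate patch with an empty-vector strain to show the leaf's background.
2. Harvest both patches after about five days and extract them in a small volume, because betacyanin levels are low without an added glucosyltransferase.
3. Analyse the extract even if it looks yellowish, as accompanying betaxanthins can mask a faint pink.
4. Look for a peak with maximal absorbance at 538 nm and m/z 551.1. Together these show that a betacyanin is present.
5. Check that the empty-vector extract lacks the peak, which ties it to the introduced genes.

If both checks pass, enter "yes" and release the stocks for use.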